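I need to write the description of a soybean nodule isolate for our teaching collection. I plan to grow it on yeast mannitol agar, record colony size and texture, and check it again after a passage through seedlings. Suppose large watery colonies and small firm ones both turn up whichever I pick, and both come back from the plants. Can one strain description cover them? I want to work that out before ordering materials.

What would their return actually tell me? It would show that whatever I transfer can produce both types. It would not show that I transferred one organism. Soybean nodule cultures can keep two different bacteria through colony picking, and even a partner that makes no nodules alone can come back out of the plant. They might cling together or merely ride along in slime, and I don't need to know which to proceed.

So I need a better way of separating cells than another streak. I'll order sodium deoxycholate and BOX-PCR reagents. Hard vortexing in that detergent has done the job after streaking failed, but there was no parallel test against simpler treatments, so I'll include a tube without it.

My first task is to try a few dilute concentrations in buffer and find one that leaves both types alive. A plate of nothing but watery colonies would look like success even if I had just killed the firm ones.

Then I'll take one colony and restreak a bit as my baseline. Half of the rest goes into plain buffer and half into the detergent. Each gets a timed five minutes at maximum vortex speed before dilution plating. I'll leave the plates at least a week for the slow growers, replate several colonies of each type and fingerprint them.

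If a type goes missing only with detergent, I'll repeat with less. If buffer alone separates them, I'll stop using detergent. If the picks still give both types, I may simply have failed to disperse them, so I'll write "two colony types, purity unresolved". To write "dimorphic", I would need genetically matching forms from one cell verified under the microscope.

Stable lines with the same bands would point towards variants of one strain. If stable lines show clearly different bands on repeat runs, I'll identify both, measure each afresh and write two descriptions.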